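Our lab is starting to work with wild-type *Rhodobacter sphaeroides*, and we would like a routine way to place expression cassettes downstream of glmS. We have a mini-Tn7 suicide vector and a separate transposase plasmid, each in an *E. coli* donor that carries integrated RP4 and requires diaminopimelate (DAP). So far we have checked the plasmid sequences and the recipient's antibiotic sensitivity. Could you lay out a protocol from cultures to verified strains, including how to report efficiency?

Mixing only those two donors with this recipient can give no colonies. Include a fourth strain carrying an RP4 helper plasmid, such as pEVS104, from the start. It improves recovery for unknown reasons, even though your donors encode transfer functions.

1. Choose a DAP-auxotrophic helper so that you can counterselect it with the donors.
2. Wash all cultures and adjust them to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free DAP agar, and incubate at 30°C. Try four hours and overnight, since these starting conditions come from *Novosphingobium*.
4. Resuspend in 1 mL. Spread dilutions and the concentrated remainder on selective Sistrom's medium without DAP. Count viable recipients on plates lacking both antibiotic and DAP.
5. Report resistant CFU divided by total recipient CFU. Multiply that frequency by the recipients plated to predict future yields. Until then, expect few colonies and run several matings.

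For substantially better recovery, supply transposase beforehand, since its transient expression is probably limiting. This takes an extra round of construction, so start now if time is short.

6. Introduce a replicating pBBR1 plasmid constitutively expressing tnsABCD.
7. Grow that recipient under plasmid selection, for example 25 µg/mL spectinomycin, and mate in the transposon.
8. Grow integrants without selection for a day, then patch about twenty colonies for loss of the plasmid marker. Expect roughly a third to be cured.

With either route, confirm the junction by PCR and measure cargo expression. Use a near-consensus σ70 promoter, because the *E. coli* lac promoter is reportedly inactive here. Insertions are generally stable, but may slightly impair growth in minimal medium, so compare integrants with the parent.

The evidence for both changes is thin. You can check their value by running a plain three-strain mating alongside.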